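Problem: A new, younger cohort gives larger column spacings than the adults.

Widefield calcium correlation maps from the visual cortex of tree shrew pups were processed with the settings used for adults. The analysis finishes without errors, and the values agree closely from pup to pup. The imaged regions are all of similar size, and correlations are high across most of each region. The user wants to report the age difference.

Likely cause: Wavelet fits return a wavelength even without columns, and may be measuring the region's border. Similar borders give similar answers.

Action: Set every pixel in each animal's region to one correlation value and refit with unchanged settings. For mean-subtracting pipelines, use a nonperiodic decay with matched noise. Test real against control wavelengths within each age, paired by animal. Report an age difference in spacing only if both cohorts differ from their controls and show repeating patches. Otherwise, list the failing cohort's spacing as not established, although modules may still exist.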